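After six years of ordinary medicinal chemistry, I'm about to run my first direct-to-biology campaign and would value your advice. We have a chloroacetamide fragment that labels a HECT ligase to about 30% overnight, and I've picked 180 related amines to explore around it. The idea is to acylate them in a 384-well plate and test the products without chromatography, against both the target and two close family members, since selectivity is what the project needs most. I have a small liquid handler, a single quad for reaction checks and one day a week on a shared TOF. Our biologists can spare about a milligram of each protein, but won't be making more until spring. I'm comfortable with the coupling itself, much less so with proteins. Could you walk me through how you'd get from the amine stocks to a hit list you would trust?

I'd pilot a dozen compounds, screen once against all three proteins, then confirm with purified material. TOF time is your constraint, as 600 three-minute injections take 30 hours.

1. Freeze the proteins in single-use aliquots. Check their spectra and reproduce the parent's labelling.

2. Acylate at about 20 mM with near-stoichiometric chloroacetic anhydride or the NHS ester. Include amine-free blanks and the parent amine, and check conversion on the quad. Leftover reagent can label protein, but quench only aliquots, since hydroxylamine quenching costs some proteins their MS signal even when close relatives tolerate it.

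3. In the pilot, compare each protein's absolute signal after overnight incubation with DMSO, quencher alone, and quenched and unquenched blanks. If any protein is sensitive, use unquenched crudes for all three so they stay comparable. Either way, require crude parent to match pure parent and blanks to leave the protein essentially unmodified. Otherwise, use less reagent or improve the work-up.

4. Incubate 20 µL of 1 µM protein with 100 µM compound overnight, or match your original conditions. Use HEPES and salt at pH 7.5 with 1% DMSO, avoiding DTT and detergent. At 45 kDa, 200 wells consume 180 µg.

5. Stop the labelling with formic acid to 0.5%, so queue time cannot masquerade as selectivity. Scatter parent, blank and DMSO controls throughout.

6. Rank single adducts of the expected mass, rejecting multiple labelling and treating failed syntheses as untested. Repeat the best 20 with shorter incubations, because saturation hides selectivity.

7. Purify five to ten, then compare labelling rates, glutathione reactivity and inhibition of autoubiquitination. Map the labelled cysteine too, as it may not be the catalytic one.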